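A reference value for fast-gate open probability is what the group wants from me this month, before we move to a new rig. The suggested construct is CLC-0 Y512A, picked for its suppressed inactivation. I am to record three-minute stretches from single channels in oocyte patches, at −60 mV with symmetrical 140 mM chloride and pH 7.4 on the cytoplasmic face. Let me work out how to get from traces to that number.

I cannot assume that everything between the big gaps is fast gating. Y512A keeps shutting both pores in these conditions, and its shorter extra closures look like the tail of the normal ones. Leaving them in could make my reference too low.

I will scan a 5 Hz copy for long closures and idealize a 100 Hz copy into three levels. Zero-current events over 50 ms come out of both the event list and the clock. Then Po = (T₁/2 + T₂)/(T₀ + T₁ + T₂), using the surviving times with zero, one and two pores open. The threshold is a practical one, so I will verify that fast closures average around 10 ms, note the fraction of time lost and recalculate at 40 to 100 ms.

What are the brief extras? Slow-gate closures seem likeliest, as acid favors inactivation and also swells that tail. Another closed state within each pore remains possible, and binomial occupancies would not rule it out. My procedure does not depend on settling that. I will ask for C212S, which essentially lacks closures past 100 ms here, and cut at 50 ms whichever construct I get.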